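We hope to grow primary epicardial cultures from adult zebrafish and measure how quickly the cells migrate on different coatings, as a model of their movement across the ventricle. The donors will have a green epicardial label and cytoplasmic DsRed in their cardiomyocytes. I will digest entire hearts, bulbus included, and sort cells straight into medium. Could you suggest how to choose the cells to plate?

Most people would plate the green, DsRed-negative cells and discard the rest, but check what that would exclude. In larvae with a membrane-bound muscle reporter, some ventricular epicardial cells carry weak muscle signal. Such a gate loses them and probably favours outflow tract epicardium, which is not an equivalent tissue. Whether this happens in adults, or with cytoplasmic DsRed, is unknown.

Start with confocal images of the surface of intact adult hearts, noting any DsRed in epicardial cells on the ventricle and on the bulbus. Next, set thresholds using unlabelled and single-label hearts, and view DsRed across all live green singlets.

Widening the gate can retain double positives, though how it changes yield and purity is not established. If you widen it, test an aliquot before plating against red-only cardiomyocytes for postnb, aldh1a2, ttn.2 and myh7. Only heavy muscle contamination will show up.

If the epicardium has no DsRed and double-positive singlets are rare, plate green-only cells. If ventricular epicardium has it, plate the double positives too.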